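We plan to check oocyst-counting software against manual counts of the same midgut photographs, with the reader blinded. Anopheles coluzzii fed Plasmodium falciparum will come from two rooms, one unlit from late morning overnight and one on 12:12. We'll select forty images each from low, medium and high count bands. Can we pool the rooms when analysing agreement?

The software's answers can't sway your reader, who is blinded.

Samples from unlike surroundings do raise a question, since housing can shift an outcome and distort comparisons between animals. In this species, darkness from a few hours before feeding until morning raises oocyst prevalence and intensity, by an unknown mechanism, despite equal feeding times and similar meals. An efficacy assay would need uniform lighting.

Your comparison, however, lies within each photograph. The unlit room may supply more of the heavily infected guts, but both methods see the same oocysts, and your bands fix the range of counts. Pool the images, plot each paired difference against the pair's mean, and report bias and limits of agreement for each band.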